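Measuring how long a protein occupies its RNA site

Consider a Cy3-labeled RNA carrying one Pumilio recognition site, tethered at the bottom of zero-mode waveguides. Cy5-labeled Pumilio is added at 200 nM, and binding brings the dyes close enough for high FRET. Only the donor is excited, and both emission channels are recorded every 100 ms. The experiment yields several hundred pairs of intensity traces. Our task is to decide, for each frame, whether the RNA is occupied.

Base the decision on the donor falling as the acceptor rises. Labeled protein also sticks to waveguide surfaces, adding a wandering acceptor signal even under donor-only excitation, while leaving the donor unchanged. Thresholding the efficiency E = A/(A + D), where A and D are acceptor and donor intensities, therefore invents events and merges real ones.

First correct for background and bleed-through. Discard blinks and bleaching, where the donor falls below its bound level to background. Take the median of each trace's upper donor plateau as its unbound intensity, D0, and calculate for every frame:

M = A × (D − D0)²

Sticking leaves the squared term near zero, whereas binding makes both factors large. Because M scales with brightness cubed, each trace needs its own threshold. Start at one eighth to one quarter of the bound level of M, provided this clears the noise, and call higher frames bound.

The method requires a stable D0 and a clear donor drop. Its error rates are unmeasured, so confirm that your events begin and end with opposing steps in the two channels.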